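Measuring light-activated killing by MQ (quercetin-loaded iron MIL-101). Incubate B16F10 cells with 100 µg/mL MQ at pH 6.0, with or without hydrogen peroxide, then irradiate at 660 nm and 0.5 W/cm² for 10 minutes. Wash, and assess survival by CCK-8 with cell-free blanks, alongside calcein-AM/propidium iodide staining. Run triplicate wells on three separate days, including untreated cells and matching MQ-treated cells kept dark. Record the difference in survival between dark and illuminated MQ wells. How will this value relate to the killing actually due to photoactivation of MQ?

Subtracting illuminated from dark survival accounts for what the two sets of wells share, including quercetin toxicity, acidity and iron-driven peroxide chemistry in the dark. What remains is photoactivation of MQ plus anything that the light does by itself.

The exposure is 0.5 W/cm² for 600 seconds, or 300 J/cm², and no wells receive light without MQ. This deserves attention because B16F10 cells can contain melanin, which absorbs red light. However, water and ordinary cell constituents absorb very little at 660 nm, and even a pigmented monolayer should capture only around a percent to a few percent of the beam. That is roughly 5–20 mW/cm², enough to warm a well by perhaps a few degrees, whereas killing within ten minutes needs temperatures in the mid-forties Celsius or above. Without an added sensitiser, red light is also a weak source of reactive oxygen species. Light alone should therefore shift survival by only a few percentage points, which would matter only if the MQ effect were similarly small. Heat from absorption by MQ itself properly counts as light-activated killing.

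The readout could also mislead, since quercetin can reduce the CCK-8 reagent and particles can add absorbance. Washing and cell-free blanks deal with most of this, cell-associated material should be similar in both arms, and calcein/propidium iodide provides an independent check on whether a lower signal means death.

The difference should thus be a good approximation to the additional killing caused by photoactivating MQ, evaluated separately with and without peroxide and with dark plates handled alike. Illuminated wells without MQ would be a simple confirmation, particularly for heavily pigmented cultures, but are unlikely to change the reading. The value will not distinguish photochemical from photothermal killing.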